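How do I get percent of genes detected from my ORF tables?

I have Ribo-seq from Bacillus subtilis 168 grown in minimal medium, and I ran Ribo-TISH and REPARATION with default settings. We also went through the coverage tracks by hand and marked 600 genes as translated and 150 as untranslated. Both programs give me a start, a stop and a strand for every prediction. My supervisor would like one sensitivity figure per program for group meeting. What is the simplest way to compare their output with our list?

Most people would first join the tables on strand and stop position, reasoning that starts are uncertain while stops are fixed. Unfortunately, Ribo-TISH tends to return mostly short pieces from inside bacterial genes. Suppose it calls only the last 20 codons of a 400-codon gene. Your join awards full credit although 95% of the gene is missing. Accepting any overlap does the same, and can make sensitivity look around ten times better than it is.

What you need is reciprocal overlap. Export your coding regions and each program's calls as six-column BED files, then run this for each program:

```
for f in 0.01 0.7 0.9; do
  bedtools intersect -u -s -f "$f" -r -a positives.bed -b orfs.bed | wc -l
done
```

Divide each count by 600. Together, `-f` and `-r` make the shared stretch reach that fraction of both the gene and the call. With `-s` the strands must agree, and with `-u` no gene is counted twice.

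Give your supervisor the 70% figure, but put the other two beside it. The 1% figure says that something was called there, and the 90% figure says that its length was nearly right. I would expect REPARATION's numbers to stay close together. If either program's numbers collapse, load the genes matched only at 1% into a browser and see whether the hits are internal pieces or neighbors spilling over.

Overlap ignores frame, so add your stop join as a second condition on the same gene and call if frame matters to you.

Next, run your 150 negatives through the same rule. Specificity is (150 − matched)/150, which catches a program that calls nearly everything. Don't score calls outside your labeled genes, since you don't know their status.

Nobody has shown 70% to be optimal, and your own three numbers are the best guide to how much the rule matters. None of this verifies exact starts or true internal ORFs. For those you would want initiation-site data.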